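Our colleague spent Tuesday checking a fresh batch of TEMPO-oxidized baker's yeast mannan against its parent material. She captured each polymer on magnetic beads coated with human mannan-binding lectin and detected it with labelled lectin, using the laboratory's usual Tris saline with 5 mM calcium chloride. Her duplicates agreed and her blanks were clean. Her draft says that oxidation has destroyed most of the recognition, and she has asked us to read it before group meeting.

The conclusion is premature. Using 5 mM calcium can understate the carboxylated polymer's relative binding, even though calcium vastly outnumbers its carboxylates. She should titrate both mannans at 5, 30 and 100 mM, holding each level through capture, washing and detection. At each level, she should divide the oxidized concentration by the native concentration giving the same unsaturated, blank-corrected signal. Higher calcium can close part of the gap, though not all. She should report the whole series and draw her conclusion where that ratio first plateaus, adding levels if necessary.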